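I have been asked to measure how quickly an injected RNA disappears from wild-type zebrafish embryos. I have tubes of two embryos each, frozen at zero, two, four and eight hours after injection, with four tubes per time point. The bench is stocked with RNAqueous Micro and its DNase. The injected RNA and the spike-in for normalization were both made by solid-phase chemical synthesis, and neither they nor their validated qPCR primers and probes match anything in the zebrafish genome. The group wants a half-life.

The step that matters most is adding the same amount of spike-in to every lysate before extraction, because uneven recovery from such tiny samples would distort the decay curve.

Do I need a different kit? Leftover genomic DNA inflates expression estimates when the assay can amplify it. RNAqueous Micro's DNase can leave some behind, even with a second digest. For an endogenous gene, I would favor RNeasy Plus Micro, whose DNA-binding column alone seems to remove nearly all of it at low input, and check without reverse transcription against an ordinary gene and a more sensitive multicopy repeat.

Here, though, neither target exists in the genome, and chemical synthesis means that no DNA template came along with either RNA. Residual fish DNA has nothing to contribute to these signals. I will use the kit we have.

1. I will homogenize each pair of embryos in lysis buffer and add the spike-in.

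2. I will extract with the kit's option for retaining small RNAs, elute in equal volumes, and do the usual DNase treatment once.

3. I will check high-sensitivity capillary electrophoresis traces for degradation during handling.

4. I will reverse transcribe equal volumes with target-specific primers, then run both assays in triplicate. The usual no-template wells and wells without reverse transcriptase will cover stray PCR product.

5. For each tube, I will calculate ΔCq = Cq(injected RNA) − Cq(spike-in). With efficiencies near 100%, the fraction remaining is 2^(mean ΔCq at time zero − ΔCq at time t).

6. I will plot the natural logarithm of that fraction against time. If it is reasonably straight, with slope −k, the half-life is ln(2)/k, and I will report it with a confidence interval from the fit.

This job needs no repeat assay or extra digest, and I can read the decline as loss of the injected RNA.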